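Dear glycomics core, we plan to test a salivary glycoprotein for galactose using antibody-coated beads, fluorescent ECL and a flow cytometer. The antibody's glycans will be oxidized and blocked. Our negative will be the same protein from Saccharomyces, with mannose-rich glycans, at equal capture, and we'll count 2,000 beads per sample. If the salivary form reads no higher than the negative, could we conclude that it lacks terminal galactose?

Lectin binding to the antibody is the familiar concern, and your blocking step addresses it. We would look instead at a baseline whose silence is inferred from its composition. When such a baseline generates the response itself, a real effect shrinks or even appears reversed. In flies, the inactive toxin used as a control for neuron silencing can weaken behaviour too, possibly by indirect toxicity, making the total deficit look smaller.

Your yeast protein could be that kind of control. Two equal readings might both be bright, and you would then report no galactose on a protein that has it.

On slide arrays, Pichia protein showing only high-mannose N-glycans can bind ECL, GSL-1 and EEL. With ECL and GSL-1, it can even read above a galactosylated form, perhaps through mannose cross-reactivity. Results differ among labs, and for your yeast and beads this remains a suspicion.

So that result alone wouldn't support your conclusion. Check the yeast protein against beads given buffer and lectin only. Also split the salivary protein between β1-4-galactosidase and a mock digest, verify removal independently, and recheck capture. Set your cutoff at the digested replicates' mean plus three standard deviations. If ECL-reactive galactose is present, the mock digest should exceed it, and the enzyme should bring the signal down.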